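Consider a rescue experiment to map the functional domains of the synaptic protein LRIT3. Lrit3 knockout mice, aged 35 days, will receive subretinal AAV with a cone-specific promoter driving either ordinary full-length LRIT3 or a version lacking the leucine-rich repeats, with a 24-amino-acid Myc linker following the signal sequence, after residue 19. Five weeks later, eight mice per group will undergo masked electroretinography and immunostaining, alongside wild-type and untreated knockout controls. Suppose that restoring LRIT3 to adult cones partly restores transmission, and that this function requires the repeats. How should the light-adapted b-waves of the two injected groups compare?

Let's start with what the light-adapted b-wave reports, which is mainly transmission from cones to ON bipolar cells. Without LRIT3, cones still respond to light, but the postsynaptic signalling complex is disrupted and the b-wave is essentially lost. We are assuming that supplying LRIT3 to adult cones partly repairs this, and five weeks is a reasonable interval for AAV expression.

Could the Myc linker disable the protein independently of the deletion? It would have to prevent entry into the secretory pathway or seriously disturb folding or binding. Placed after the signal sequence, it leaves that targeting segment intact and should become a short extension on the mature protein. That is a conventional placement, and we have no particular reason to expect it to fail.

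Could removing the repeats keep the protein from reaching cone terminals? That is plausible, and it matters for explaining why the repeats are needed. However, failed delivery and failed binding predict the same electroretinogram. Immunostaining for Myc or a retained epitope will help us separate them and confirm expression.

So we expect the full-length group to have clearly larger light-adapted b-waves than the deletion group. Full-length rescue should remain below wild type, partly because subretinal injection reaches only some cones, while mice given the version lacking the repeats should resemble untreated knockouts, with little or no b-wave.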